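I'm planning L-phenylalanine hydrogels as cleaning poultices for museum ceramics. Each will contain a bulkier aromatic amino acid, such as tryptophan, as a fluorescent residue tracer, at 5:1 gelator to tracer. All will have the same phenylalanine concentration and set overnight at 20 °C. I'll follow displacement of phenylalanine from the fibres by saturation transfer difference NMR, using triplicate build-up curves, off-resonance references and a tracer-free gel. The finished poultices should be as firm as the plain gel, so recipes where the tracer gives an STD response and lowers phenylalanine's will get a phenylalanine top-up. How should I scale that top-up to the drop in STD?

We have phenylalanine in three places: inside the fibres, exchanging at their surfaces, and dissolved. The fibres carry the load but are too immobile to give sharp solution NMR signals. STD reports molecules that pick up saturation there and return to solution before it relaxes, so it depends on accessible sites, exchange rates and the size of the free pool.

When we add tryptophan, an STD response suggests that it contacts the fibres, but where has the phenylalanine gone? It may simply have lost transient surface sites, leaving the network intact. It may be exchanging more slowly, or sitting in thicker bundles with less exposed surface. Or some fibre may really have dissolved. All of these can lower its fractional STD, while the gel could be equally firm, firmer or softer.

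Our controls do not separate these cases. Initial build-up slopes reduce relaxation bias, off-resonance spectra provide the reference intensity, and triplicates against the plain gel establish that the drop is reproducible. None converts it into missing fibre mass. Even measuring that mass would not settle firmness, because a tracer that caps growing fibres can alter their length and junctions while displacing very little material.

Then we consider the top-up itself. In a set gel at 20 °C, the solution is already roughly saturated with phenylalanine, so most of the extra should end up as additional fibres or crystals. If nothing was lost, we could make the poultice too stiff to conform and leave more solid on the ceramic. We would also shift the 5:1 ratio, so a given fluorescence would represent more residue.

We therefore have no sound factor for scaling the top-up to the STD drop, and using one risks spoiling gels that were already right. We should compare each recipe's storage modulus and yield stress with the plain gel's after the same overnight set, and titrate in phenylalanine, holding 5:1, only where the gel is measurably softer.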